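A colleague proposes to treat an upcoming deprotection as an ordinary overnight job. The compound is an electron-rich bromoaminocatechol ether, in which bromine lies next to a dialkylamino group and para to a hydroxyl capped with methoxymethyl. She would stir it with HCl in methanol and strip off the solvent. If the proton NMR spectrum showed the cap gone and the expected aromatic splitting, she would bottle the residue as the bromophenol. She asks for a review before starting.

Most chemists would reach for HCl too, but on this compound it swaps part of the bromine for hydrogen and part for chlorine. The chlorinated phenol shares the bromide's aromatic splitting, so her acceptance test could pass a mixture.

She should generate HBr instead, which gives this bromophenol at least roughly 95% pure. To a solution of about 0.1 M in methanol at −60 °C, she should slowly add 4 equivalents of acetyl bromide. After 30 minutes cold and 12 hours at room temperature, she can evaporate under vacuum and collect the hydrobromide.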